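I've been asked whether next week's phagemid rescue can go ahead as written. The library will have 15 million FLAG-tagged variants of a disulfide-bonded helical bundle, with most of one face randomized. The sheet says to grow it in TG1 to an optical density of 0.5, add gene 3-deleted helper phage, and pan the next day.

What catches my eye is that the producers will sit overnight among particles that can infect them. In a mixed culture, anything harmful encoded by one member could become everyone's problem.

Some of these bundles may stress E. coli, and TG1's pili could let their phagemids move around. That explanation is unproven, but superinfected libraries can come out logs below their parent. We could end up panning a fraction of our intended input.

So I won't approve it without small rescues of the library, the parent and a mixture. Good library yield would clear the sheet. Otherwise I'll restrict TG1 to cloning, recovery and titering, and electroporate the purified pool into F-negative DH5alpha that already contains the helper genome. I'll need 45 million transformants, grown overnight at 32°C with selection for both plasmids.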